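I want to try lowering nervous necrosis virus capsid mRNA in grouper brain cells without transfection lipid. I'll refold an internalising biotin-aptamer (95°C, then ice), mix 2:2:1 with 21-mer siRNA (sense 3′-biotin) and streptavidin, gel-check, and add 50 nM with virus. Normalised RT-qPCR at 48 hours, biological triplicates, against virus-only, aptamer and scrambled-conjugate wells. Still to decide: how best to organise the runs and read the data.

Streptavidin-bridged aptamer delivery was developed in mammalian tumour cells. It relies on an internalising surface target, some escape from endosomes and working RNA interference. Your aptamer internalises, and fish cells have the Argonaute machinery to use a 21-mer. Escape is inefficient in mammalian cells too, so it is a reason to expect partial knockdown.

Those tumour cells were uninfected, whereas yours will contain B2, the viral suppressor of RNA interference. However, B2 acts largely by shielding long double-stranded RNA from Dicer. Your siRNA needs no dicing and arrives before B2 accumulates, so suppression is more likely to trim the effect than abolish it. The aptamer could also hinder infection by itself, but your aptamer and scrambled-conjugate wells will reveal that.

I would go ahead. Run three independent infections on separate days, each with all four conditions on one plate and freshly gel-checked conjugate. Define 50 nM consistently, for example as siRNA, and match the aptamer dose across treatments. Choose an inoculum that leaves the monolayer largely intact at 48 hours, and confirm that the reference gene's Ct stays steady. Calculate ΔΔCt against virus alone within each run, do the statistics on ΔCt, and make targeting versus scrambled conjugate your main comparison. A one-cycle difference means roughly 50% less RNA, and two cycles roughly 75%. A consistent drop supports sequence-specific, lipid-free knockdown. Report it as reduced capsid RNA, since the assay also counts genomic RNA2.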